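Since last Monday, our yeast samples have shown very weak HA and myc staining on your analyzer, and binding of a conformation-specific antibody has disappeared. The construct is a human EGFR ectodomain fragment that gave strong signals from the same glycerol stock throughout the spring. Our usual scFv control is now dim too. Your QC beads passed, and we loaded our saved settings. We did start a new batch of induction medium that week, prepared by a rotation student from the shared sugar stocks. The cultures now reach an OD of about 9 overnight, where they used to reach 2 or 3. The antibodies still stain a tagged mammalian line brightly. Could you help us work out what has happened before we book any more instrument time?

Your new induction medium very probably contains glucose, either substituted for galactose or introduced through a mislabeled or contaminated stock. Glucose represses the GAL promoter and supports faster growth, explaining both the dim constructs and the OD of 9. The beads and mammalian staining argue against instrument or antibody trouble.

1. Test the medium and galactose stock with a glucose strip, using a known glucose solution as a control. Some recipes deliberately include 0.1 to 0.2% glucose, so dilute tenfold to distinguish that from 2%.
2. Remake the medium with 2% galactose from a trusted bottle of powder. Filter sterilize the sugar, since autoclaving can degrade it.
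3. Grow the scFv control and EGFR strain to log phase, pellet and wash away the glucose medium. Split each between the suspect and fresh batches at OD 0.5 to 1, then induce overnight at your usual temperature.
4. Book one short slot for those four samples plus unstained cells. An OD back at 2 or 3 in fresh medium is a good sign beforehand.

If fresh medium also fails, borrow a working batch, check that the base is selective, and restreak from your glycerol stocks after looking for contaminants under the microscope. Meanwhile, set the shared sugar stock aside and warn anyone else using it.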